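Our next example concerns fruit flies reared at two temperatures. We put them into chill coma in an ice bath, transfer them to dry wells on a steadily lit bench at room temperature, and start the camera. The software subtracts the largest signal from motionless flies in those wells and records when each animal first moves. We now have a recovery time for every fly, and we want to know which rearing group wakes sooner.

Before trusting a tracker, ask what event stops its clock. You would have reason to worry if it were the last movement in a warming water bath, with a noise threshold borrowed from a constant-heat assay. There, a single bubble long after coma could replace the true endpoint and inflate the heat limit, although the same software might score constant-heat knockdown early by overlooking twitches.

Now look at our flies. The clock stops at their first movement, so nothing detected later can drag the endpoint along. They lie in dry wells, with no warming water to produce bubbles, and the noise was measured under the conditions of the assay itself. The route to that inflated value is absent.

So we proceed in the ordinary way. Take recovery time as the first activity above threshold minus the time of removal from the cold. Keep your routine check of a few videos from each group. Then plot the proportion recovered against time, compare the groups, and report the one with shorter times as recovering faster.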